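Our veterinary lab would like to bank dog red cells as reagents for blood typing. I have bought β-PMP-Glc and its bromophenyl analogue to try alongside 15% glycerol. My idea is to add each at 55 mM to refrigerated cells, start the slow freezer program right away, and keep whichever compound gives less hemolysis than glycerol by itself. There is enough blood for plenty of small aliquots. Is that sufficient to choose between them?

That screen could reject both compounds even if both are useful. In human cells, 110 mM β-PMP-Glc protects after 5–10 minutes at room temperature, but drops survival some 10–20 points below glycerol alone without that warm interval. This timing is not established for dogs or the analogue, so find your own window.

1. Use 10 minutes at room temperature provisionally. Test holds of 0, 5, 10 and 30 minutes, both chilled and warm, with staggered starts and a glycerol control for each.
2. Bracket 110 mM for β-PMP-Glc and 25–35 mM for the analogue. Your 55 mM could be low enough to make the first harmful while overshooting the second's optimum.
3. Induce ice at −5°C, pause five minutes, ramp at 1°C/min to −40°C, and move to −80°C.
4. Thaw at 37°C. Percent intact equals 100 × [1 − (1 − hematocrit fraction) × supernatant hemoglobin / total hemoglobin].

Compare the compounds at their own best post-thaw conditions, then check methemoglobin and typing reactions.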